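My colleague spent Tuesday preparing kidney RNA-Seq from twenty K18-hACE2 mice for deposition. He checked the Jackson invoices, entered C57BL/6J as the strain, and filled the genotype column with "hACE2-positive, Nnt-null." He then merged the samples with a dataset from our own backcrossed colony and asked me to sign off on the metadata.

Genotype every mouse in both sets before writing "Nnt-null." This line has SJL/J ancestry, so intact Nnt can persist despite Jackson invoices or local backcrossing. Use PCR that distinguishes both alleles, or search raw reads for exact 31-base matches to retained exon 2 and exon 9, confirming that the latter is within the deletion. Clear evidence of both marks a carrier. Abundant exon 2 without exon 9 supports homozygous deletion, while sparse reads settle nothing. Record the calls separately from supplier, and check whether they track dataset before merging.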